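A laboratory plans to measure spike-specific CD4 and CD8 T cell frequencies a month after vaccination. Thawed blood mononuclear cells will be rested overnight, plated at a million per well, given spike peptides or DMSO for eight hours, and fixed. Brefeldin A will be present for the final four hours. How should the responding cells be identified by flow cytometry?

The natural choice, IFN-γ, makes a single marker stand for a population within a mixture. That inflates the count if other lineages also express it under the assay's conditions. In blood cultures, they need time to do so. Given 24 hours, IFN-γ from specific cells draws in mucosal-associated invariant T, γδ and NK cells, which escape both DMSO subtraction and CD69 gating and must be excluded by lineage.

These cells, however, are fixed eight hours after meeting spike peptides, when the IFN-γ producers are conventional T cells. The overnight rest does not count, because no peptide is present.

The standard panel is therefore sufficient. Gate live, single CD3+ lymphocytes, separate CD4 from CD8, and count IFN-γ+ cells in each. Express each count as a percentage of its parent population, and subtract the matching DMSO value.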